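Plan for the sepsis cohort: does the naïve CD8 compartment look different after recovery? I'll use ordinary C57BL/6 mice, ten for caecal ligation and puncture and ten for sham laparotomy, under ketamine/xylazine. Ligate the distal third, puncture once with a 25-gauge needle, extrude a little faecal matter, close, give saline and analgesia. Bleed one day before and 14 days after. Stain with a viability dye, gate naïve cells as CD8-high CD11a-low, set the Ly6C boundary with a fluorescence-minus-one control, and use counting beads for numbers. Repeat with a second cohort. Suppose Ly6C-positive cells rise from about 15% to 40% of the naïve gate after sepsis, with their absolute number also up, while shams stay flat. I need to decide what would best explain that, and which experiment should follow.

CD11a rises when CD8 cells are activated through their antigen receptors and stays high, so cells primed by faecal antigens will leave my naïve gate. Rare cognate precursors slipping through could hardly supply 25 percentage points. The higher absolute count also argues against simple loss of Ly6C-negative cells.

The best explanation is cytokine-driven Ly6C induction on naïve cells, with type I interferon the leading candidate. Next, I'll co-transfer sorted Ly6C-negative naïve wild-type and Ifnar1-knockout CD8 cells, congenically marked and dye-labelled, before sepsis or sham surgery. Ly6C gain in undivided, CD11a-low wild-type cells, blunted in knockouts, would demonstrate conversion through direct interferon signalling.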